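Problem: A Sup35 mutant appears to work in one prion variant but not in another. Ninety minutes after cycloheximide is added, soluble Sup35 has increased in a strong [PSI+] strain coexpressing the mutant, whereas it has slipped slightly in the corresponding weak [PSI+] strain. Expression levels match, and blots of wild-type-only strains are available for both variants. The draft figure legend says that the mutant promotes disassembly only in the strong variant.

Explanation: The legend assumes that soluble protein would otherwise stay constant. In a slowly fragmented weak variant, continued capture by aggregates depletes it once translation stops. A slight loss with the mutant may therefore represent considerable release if the control loses much more.

Action: From the existing blots, work out R = soluble after / soluble before for every culture. Compare mutant with wild type within each variant. An R below 1 can still be positive.

Then run both genotypes with at least five replicates, splitting each culture into cycloheximide with and without 3 mM guanidine hydrochloride to inhibit Hsp104. Credit the mutant with enhanced resolubilization if its R is significantly above wild type without guanidine and significantly reduced by guanidine. In the weak strain, the fuller decline should return, which argues against the protein merely failing to enter aggregates. Use the wild-type pair to judge nonspecific drug effects.

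If the weak strain still tests negative, try a higher mutant dose before claiming variant specificity. Either way, these ratios do not establish net clearance.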